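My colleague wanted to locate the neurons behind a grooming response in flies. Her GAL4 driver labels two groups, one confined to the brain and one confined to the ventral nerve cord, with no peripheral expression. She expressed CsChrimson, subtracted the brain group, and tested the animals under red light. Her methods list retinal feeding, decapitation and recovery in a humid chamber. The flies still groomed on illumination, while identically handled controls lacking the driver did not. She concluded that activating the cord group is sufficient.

Accept her conclusion and write it up as it stands. The reasoning is to list the driver's cells, cross off the group removed, and assign the surviving response to what remains.

That reasoning needs more care when cells are subtracted with GAL80. The repressor has to bind GAL4, so strongly driven neurons can keep expressing an effector even where the GAL80 promoter is active. A surviving behaviour might then come from the very cells thought to be excluded, and the exact genotype has to be imaged.

Here the flies were decapitated. The brain group had no processes outside the brain, so it was physically gone during the test. Its removal did not depend on promoter strength or the amount of any repressor, and there is no reason to request dosage tests or additional crosses.

She should report the proportion of animals grooming in each group, with confidence intervals, along with the light intensity and recovery time. Her controls address responses to light and handling, and her claim of sufficiency fits the experiment.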